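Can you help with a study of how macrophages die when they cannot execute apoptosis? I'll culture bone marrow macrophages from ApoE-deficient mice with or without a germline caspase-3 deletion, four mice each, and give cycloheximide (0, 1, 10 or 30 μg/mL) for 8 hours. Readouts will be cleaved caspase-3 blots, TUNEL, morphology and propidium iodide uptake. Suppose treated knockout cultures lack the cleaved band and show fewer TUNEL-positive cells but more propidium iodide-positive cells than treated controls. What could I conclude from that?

A macrophage given cycloheximide loses most protein synthesis within minutes. Over the next few hours, short-lived survival proteins such as Mcl-1 and c-FLIP decay, and death signalling begins. A control cell activates caspase-3, fragments its DNA and condenses while initially keeping its membrane sealed. A knockout cell experiences the same upstream damage but lacks its main means of orderly dismantling.

That cell might activate caspase-7 instead. To undermine the comparison, however, caspase-7 would have to substitute almost completely, and it is considerably less effective on many substrates, including the inhibitor that restrains the DNA-fragmenting nuclease. Compensation would also tend to make the genotypes look alike, so it does not readily explain more membrane failure in the knockout. It only means that these cells cannot be called free of executioner activity.

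Timing also matters, because by eight hours some apoptotic cells will have become secondarily permeable, and reduced TUNEL alone could simply reflect dying cells that cut their DNA poorly. Propidium iodide provides independent evidence, however. If the knockout merely delayed ordinary apoptosis, fewer cells should be permeable, whereas more are. Preferential loss of detached control cells during washing could imitate this, but adding the dye directly to unfixed wells and including floating cells readily avoids that.

The supported conclusion is that caspase-3 loss does not protect these ApoE-deficient macrophages from cycloheximide, and shifts their death from classical apoptosis towards a necrotic form with loss of membrane integrity. Low uptake in untreated cultures of both genotypes, a dose response, and swollen rather than shrunken, fragmented cells would reinforce that reading. The missing cleaved band simply confirms the deletion. The results do not identify necroptosis or another specific pathway, nor show that death is independent of all caspases.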